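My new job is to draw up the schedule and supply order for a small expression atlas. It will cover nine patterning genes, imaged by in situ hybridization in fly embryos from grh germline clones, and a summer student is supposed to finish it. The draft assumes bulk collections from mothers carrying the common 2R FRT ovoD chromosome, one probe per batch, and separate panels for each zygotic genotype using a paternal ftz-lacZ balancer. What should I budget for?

The bulk collections have to go. That ovoD chromosome and a grh allele make a lethal zygotic combination, so the student would arrive to find no mothers.

I need FRT42D grh/FRT42D GFP females instead, with maternal GFP expression and a FLP source. After inducing recombination, we'll mate them to GFP-free males and pick the unlabeled embryos while they are still alive. Those come from mutant clones, since heterozygous germlines supply GFP to every egg.

This changes the budget in two ways. We need regular hours on the fluorescence dissecting scope, and we'll have too few embryos for nine separate stains. Three sets of three probes will stretch them further.

I also can't promise panels by genotype. Balancer stripes seem to be rare without maternal grh, so a blank embryo needn't be a null. Genotype stays unknown unless lacZ stains about half of both GFP-negative and GFP-positive siblings, matched for stage and processed in parallel.

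I'll order the GFP stock and multiplex reagents, book the microscope, and schedule one pooled panel per gene.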